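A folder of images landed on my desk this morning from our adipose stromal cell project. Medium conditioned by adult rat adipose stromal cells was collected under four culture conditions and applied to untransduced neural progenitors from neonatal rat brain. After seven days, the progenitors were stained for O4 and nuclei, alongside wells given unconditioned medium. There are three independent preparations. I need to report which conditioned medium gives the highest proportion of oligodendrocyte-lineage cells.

O4 would worry me if we were forcing Sox10 expression in adipose stromal cells, where it switches on O4 without full conversion. That calls for scoring myelin-associated glycoprotein and shape after at least three to four weeks. Here the adipose cells only supplied medium. The stained cells are neural progenitors with no transgene, so O4 has its ordinary meaning and a week is reasonable. I will calculate 100 × O4-positive cells / intact nuclei and compare each medium with the unconditioned control, treating the preparations as replicates.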